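When is a bacterium part of a biofilm? In a flow chamber, the gentle current used for growth leaves settled cells lying about, and staining counts them as attached. A mutant that barely sticks can look respectable until every channel gets the same stronger flush. Surviving one mild wash is weak evidence of belonging.

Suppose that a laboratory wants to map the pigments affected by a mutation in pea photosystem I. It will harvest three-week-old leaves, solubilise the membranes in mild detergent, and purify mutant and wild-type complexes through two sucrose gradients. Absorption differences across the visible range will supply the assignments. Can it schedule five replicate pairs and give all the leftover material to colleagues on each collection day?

Here, too, belonging is defined by what a gentle procedure leaves behind, and lightly held material will swell the count. The gradients are the slow current, built-in pigments are the biofilm, and loose carotenoids are the settled cells. If the wild type keeps more, the mutant will appear to have lost pigment. Five replicates could agree on that mistake, with nothing left for checking it.

Cyanobacterial photosystem I can retain unequal loose carotenoid after two gradients, imitating a mutation effect at 350–520 nm. Whether pea does so needs testing, so keep the material and add a night to each pair. Unlike the flush, this wash should be no stronger, because harsher detergent could strip integral pigments. Measure both samples, rerun them together on fresh gradients, and measure again. A loose-carotenoid signal should diminish while the red chlorophyll difference remains constant. Only features unchanged by the rerun should go forward as changes within the complex.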